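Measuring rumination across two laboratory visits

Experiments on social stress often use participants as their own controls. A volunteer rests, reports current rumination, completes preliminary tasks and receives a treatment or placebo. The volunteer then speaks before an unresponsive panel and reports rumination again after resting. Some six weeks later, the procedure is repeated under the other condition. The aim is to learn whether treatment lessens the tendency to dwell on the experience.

A second exposure may still raise heart rate, stress and negative affect while producing almost no reliable rumination increases over the early baseline. Among people prone to ruminate, about a third may instead end reliably below it. Scores can decline before the stressor begins, however, so this need not mean that the response has disappeared or reversed.

To separate these possibilities, take another rating immediately before the stressor. Retain the early one, which follows rest just as the final rating does. Then evaluate change from both, for every visit and trait group.

The reliable change index is (post − pre) / (SD × √(2 × (1 − r))), where SD denotes the baseline standard deviation and r the reliability. With one denominator across visits, count rises beyond 1.96, falls beyond −1.96 and unchanged scores. When neither baseline reveals a mean rise or increases clearly above the 2.5% expected by chance, that visit offers little evidence about prevention. Parallel groups stressed once avoid this risk.

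The evidence is narrow, so pilot both exposures when studying patients, longer intervals or modified tasks.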